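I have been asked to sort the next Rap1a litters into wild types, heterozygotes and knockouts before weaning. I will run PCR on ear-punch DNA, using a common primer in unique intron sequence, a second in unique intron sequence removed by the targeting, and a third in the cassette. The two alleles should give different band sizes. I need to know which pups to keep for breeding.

I remember that true Rap1a knockouts give an RT-PCR band, because two transcribed retrocopies retain the exonic primer sites. Could those copies enter this assay? They came from spliced mRNA, so they contain neither the introns nor the cassette. My primers bind only those sequences, which means ordinary genotyping is right and the bands need no sequencing or digestion.

I will include a known heterozygote and a water control, then score by size. The wild-type band alone means wild type, both bands mean heterozygote, and the cassette band alone means knockout.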